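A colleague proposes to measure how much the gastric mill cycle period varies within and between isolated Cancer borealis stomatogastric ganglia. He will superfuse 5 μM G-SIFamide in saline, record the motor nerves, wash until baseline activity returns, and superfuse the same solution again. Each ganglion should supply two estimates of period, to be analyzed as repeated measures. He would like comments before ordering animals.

The design is appropriate. The thing to look for in any proposal to reapply this peptide is a strong static incubation. A ganglion left standing in 10 μM in saline, or 1 μM in hemolymph, seldom gives another gastric mill response to it after washing. Such experiments allow one strong exposure per preparation.

This proposal uses 5 μM in flowing saline, the protocol under which the response is reported to repeat without suppression. Nobody has established whether the flow or the concentration accounts for that, but he is keeping both, so the answer does not affect his plan. It would matter if he later stopped the pump or raised the dose.

As usual, he should hold temperature steady and confirm the rhythm before measuring its period, using long inferior cardiac bursts together with pyloric interruptions and coordinated firing of the lateral gastric, anterior median and dorsal gastric neurons. His own second applications will show directly how well it repeats.

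I recommend that he order the animals, wash and reapply as proposed, and keep the repeated-measures analysis.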